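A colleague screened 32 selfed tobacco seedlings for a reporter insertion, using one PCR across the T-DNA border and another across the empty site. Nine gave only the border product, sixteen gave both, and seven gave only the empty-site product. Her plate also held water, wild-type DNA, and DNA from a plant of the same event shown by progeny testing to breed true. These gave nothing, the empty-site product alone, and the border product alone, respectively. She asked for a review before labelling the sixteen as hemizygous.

Her labels are justified. Tobacco is an allotetraploid, so it is reasonable to ask where an empty-site band comes from. When an insertion interrupts both copies of the target, primers can sometimes fall back on the other subgenome and make a product of the same size. Homozygotes then pass for hemizygotes, and neither water nor wild-type DNA exposes the mistake.

Her true-breeding plant answers that question. It carries the homeolog and has no intact target, yet it gave no empty-site band under the same conditions. Its border product shows that the DNA was amplifiable. These primers therefore stay silent when their target is missing, and sequencing the seedlings' bands would be wasted effort. The family agrees, since nine of 25 carriers is close to the expected third.

She should record the nine border-only plants as homozygous, the sixteen with both products as hemizygous, and the remaining seven as nulls. She can collect seed from the homozygotes and use the same three controls on her next plate.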